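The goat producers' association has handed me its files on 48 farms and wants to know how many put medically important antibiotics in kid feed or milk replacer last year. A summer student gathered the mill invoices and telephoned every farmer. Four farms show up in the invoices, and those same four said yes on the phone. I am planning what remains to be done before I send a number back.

What would happen to a bag of premix sold by the vet? It would leave no mill invoice, and a farmer could easily omit a short treatment on the phone. Perfect agreement could therefore hide as many users as it reveals, though I have little basis for sizing that gap in goats. To find out, I need prescriptions and sales from all the clinics serving all 48 farms. I will match prescriptions to mill or clinic purchases, set unfilled ones aside, and count farms with a purchase or reported use anywhere. For now, my answer is "at least four."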